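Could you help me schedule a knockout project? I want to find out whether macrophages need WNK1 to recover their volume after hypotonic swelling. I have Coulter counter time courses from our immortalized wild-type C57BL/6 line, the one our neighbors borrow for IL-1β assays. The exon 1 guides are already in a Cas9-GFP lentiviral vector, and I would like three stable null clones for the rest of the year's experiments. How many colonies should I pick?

Change the parental line before picking any. Yours has a functional inflammasome, and the extra ion loss caused by removing WNK1 favors NLRP3 activation. Nulls probably die by pyroptosis, leaving wild-type and heterozygous colonies even in a large screen. Your volume measurement does not require this pathway.

Obtain immortalized macrophages deficient in ASC, NLRP3 or caspase-1. Alternatively, disrupt one of those genes yourself and verify that LPS plus nigericin no longer releases IL-1β. Then introduce your vector, sort single green cells and screen 30–40 colonies, expecting around a fifth to be null. That figure is provisional, so let your first batch set the size of any second one.

Establish loss by sequencing and by immunoblot, using a gradient gel with overnight cold transfer. Take your control clones from the same deficient parent. During the swelling runs, follow propidium iodide uptake too, because a dying cell can look like one that cannot regulate its volume.

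Should you later need the inflammasome, expand floxed Wnk1 CreERT2 macrophages and induce deletion just before assaying.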